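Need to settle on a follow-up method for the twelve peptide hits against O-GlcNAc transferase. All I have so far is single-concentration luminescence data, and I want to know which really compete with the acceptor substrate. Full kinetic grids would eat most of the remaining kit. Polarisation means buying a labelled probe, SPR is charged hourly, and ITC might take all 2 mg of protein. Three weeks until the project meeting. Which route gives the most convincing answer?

I'd use the remaining kit for IC50 shifts, then run full grids on only the best two or three. That tests acceptor competition directly, whereas binding alone doesn't.

- In week one, retest all twelve and counterscreen without OGT. Assuming this is UDP-Glo, spike in UDP to catch detection interference. Also test each with OGT and donor but no acceptor, since peptides containing serine or threonine may be substrates.
- Next, run survivors at eight threefold dilutions in duplicate, with acceptor at about 0.5 and 5 times Km. Keep UDP-GlcNAc fixed near saturation and conversion below 10%. Simple competition predicts a fourfold IC50 increase. Six survivors need about 200 wells plus controls.
- In week two, run the best at five acceptor and four inhibitor concentrations, including zero, and compare global competitive and mixed fits. Keep week three for repeats.

Using 5 µL reactions in white, low-volume 384-well plates will stretch the kit. Measure acceptor Km in that format first.

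Polarisation is the best fallback if kit runs short, provided a validated acceptor-site probe can arrive promptly. SPR is worth a session on the finalists if you have a working immobilisation method. Test with and without UDP, because peptide binding can depend on bound nucleotide. I'd skip ITC and keep the protein.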